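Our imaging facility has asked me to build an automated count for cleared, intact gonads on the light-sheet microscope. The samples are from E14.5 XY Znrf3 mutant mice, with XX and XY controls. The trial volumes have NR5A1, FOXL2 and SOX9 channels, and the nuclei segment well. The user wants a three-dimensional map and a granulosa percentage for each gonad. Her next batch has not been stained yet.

Most people would mask the rete and interstitium, then label every FOXL2-positive, SOX9-negative nucleus as granulosa. I expect that to run high. These mutants accumulate feminised supporting-like cells with the same staining profile, apparently as far out as the poles. Imaging the entire organ does nothing to tell them apart.

I'll therefore ask for PAX8 in the next batch, with some mesonephros left attached as a positive control. Automatic thresholding worries me, because it could lock onto bright tubules and lose the Pax8-low cells that carry most Foxl2. I'll derive the cutoff from negative-control volumes at comparable depth.

The map will show FOXL2/PAX8 nuclei as possible supporting-like cells, and FOXL2 nuclei lacking PAX8 and SOX9 as granulosa candidates. For both poles, the centre and the mesonephric border, the script will export 100 × candidates / gonadal somatic nuclei, plus the version that ignores PAX8, so she can see the ambiguity.

I'll mark the output provisional. Nobody has validated this classification, and no known marker draws a sharp line between these cells. She will need single-cell RNA sequencing of individual mutant and matched control gonads before quoting cell-type proportions.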